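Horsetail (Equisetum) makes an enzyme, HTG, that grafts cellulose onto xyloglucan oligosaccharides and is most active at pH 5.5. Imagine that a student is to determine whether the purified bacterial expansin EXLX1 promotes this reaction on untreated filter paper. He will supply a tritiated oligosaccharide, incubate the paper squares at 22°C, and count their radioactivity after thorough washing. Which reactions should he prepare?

The counts arise when HTG joins cellulose chains to labelled oligosaccharide, which then resists washing. EXLX1 increases this incorporation, probably by exposing chains to the enzyme. The increase is greatest at pH 4.5, moderate at 6–6.8 and insignificant at 5.5, so working only at the optimum would overlook it. The student should prepare triplicate squares with and without 0.013 mg/mL EXLX1 at final pH values of 4.5, 5.5, 6.0 and 6.8, stopping while incorporation remains linear. He should then deduct inactivated-enzyme blanks and express each result as both a difference from, and a ratio to, the control at that same pH.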